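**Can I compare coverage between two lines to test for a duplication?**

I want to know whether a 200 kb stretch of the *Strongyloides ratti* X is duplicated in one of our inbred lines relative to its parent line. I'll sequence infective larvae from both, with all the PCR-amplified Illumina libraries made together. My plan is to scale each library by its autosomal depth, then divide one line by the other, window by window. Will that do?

**Best answer:** The reads in a window depend on its copy number, the library's size, and how readily that sequence is amplified and mapped. This matters when you compare different chromosomes. XX *S. ratti* larvae show an X:autosome ratio of about 0.7 in amplified libraries and so can look partly male. The estimate is thinly supported, with one dataset behind it and varying results among labs, so anyone inferring sex from depth should test known females in their own workflow.

You, though, are comparing each X window with that very same window, in larvae of the same sex and stage, prepared together. Any shared X deficit appears in both numerator and denominator and cancels. Your autosomal scaling takes care of library size.

Unchanged windows should therefore give a between-line ratio near 1. An extra copy on both X chromosomes should give about 2, and an extra copy on just one about 1.5. Go ahead as planned, and look for a sustained rise across the region relative to its flanks.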